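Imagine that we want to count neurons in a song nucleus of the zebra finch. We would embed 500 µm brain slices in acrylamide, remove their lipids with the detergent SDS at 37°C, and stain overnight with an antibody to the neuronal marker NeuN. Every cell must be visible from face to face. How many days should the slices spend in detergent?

Deep signal requires light to pass, antibody to arrive, and antibody to bind. Transparency reports only the first. In 500 µm mouse cortex prepared this way, 18-hour NeuN staining is shallower after three clearing days than two. If finch behaves likewise, extra clearing would hide central neurons.

Laboratories' results vary, so clear matched slices for one, two and three days, then stain and image identically. Measure the depth where background-subtracted signal halves. Because weak binding also flattens that profile, compare brightness too. Adopt two days unless another duration labels the center better.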